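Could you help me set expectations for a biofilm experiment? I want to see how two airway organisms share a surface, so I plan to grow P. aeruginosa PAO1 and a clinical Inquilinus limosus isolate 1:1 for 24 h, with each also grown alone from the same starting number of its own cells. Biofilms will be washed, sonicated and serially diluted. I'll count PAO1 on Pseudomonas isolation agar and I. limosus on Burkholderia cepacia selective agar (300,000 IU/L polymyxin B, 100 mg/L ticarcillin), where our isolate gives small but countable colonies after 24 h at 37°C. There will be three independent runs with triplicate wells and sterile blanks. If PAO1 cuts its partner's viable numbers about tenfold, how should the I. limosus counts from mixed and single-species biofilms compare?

The comparison depends mainly on whether your selective plates count I. limosus, and only I. limosus, equally well from both kinds of biofilm. The first thing I would consider is PAO1 breaking through, since it may greatly outnumber its partner and could hide a decline. Your polymyxin B concentration is roughly 30 to 40 mg/L, far above the 1 to 2 mg/L or so that normally inhibits PAO1, and ticarcillin adds a second barrier. Biofilm tolerance won't let dispersed cells grow into colonies under that continuous exposure. I. limosus is intrinsically polymyxin resistant, and you already know that your isolate grows on this agar. Breakthrough is therefore unlikely, and plating your PAO1-only biofilm on it would show any directly.

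The second consideration is that I. limosus grows slowly, so cells stressed by PAO1 might form colonies too late for a 24 h count, exaggerating the loss. To create a tenfold difference by itself, that delay would have to hide about nine in ten surviving cells. Washing and dilution remove most of PAO1's soluble inhibitors, and PAO1 won't be growing on the plate to make more, so I would expect a modest effect at most. Looking at the same plates again at 48 h would pick up any stragglers.

Your inoculation also makes the comparison fair. Because I. limosus starts at the same number alone and in the mixture, there is no built-in twofold deficit to correct for.

I would expect the mixed biofilms to give about one tenth as many I. limosus CFU as the single-species biofilms, a drop of about one log. For example, 10⁷ CFU per well alone would become about 10⁶ with PAO1, with similar colony counts appearing one tenfold dilution earlier. You can read that as fewer viable I. limosus in the attached biofilm when PAO1 is present.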